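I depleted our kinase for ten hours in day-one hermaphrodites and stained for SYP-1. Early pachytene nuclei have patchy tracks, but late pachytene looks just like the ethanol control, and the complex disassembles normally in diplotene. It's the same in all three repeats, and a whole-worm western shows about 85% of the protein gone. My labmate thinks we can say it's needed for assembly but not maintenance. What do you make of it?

The assembly claim is reasonable, but I wouldn't yet say the kinase is dispensable for maintenance. Your late pachytene nuclei synapsed before treatment, so they are the right ones to examine, but the remaining 15% could be enough to sustain their tracks. A whole-worm western also cannot tell you how much is left in those nuclei, or how long they have been depleted.

1. Stain gonads for the kinase, or better still a known phosphorylated target, after 2, 4 and 10 hours. Early loss from late pachytene would be the quickest support for your labmate's reading. If signal persists, raise the auxin or put the degron allele over a null, assuming this is a degron system.

2. Extend depletion to 16 and 24 hours. An assembly defect should advance with the nuclei, whereas breakdown ahead of that front suggests a maintenance role. Expect roughly one row per hour through early pachytene, slowing to about 0.7 across mid-to-late pachytene.

3. Costain for HTP-3 and HIM-8. Normal axes and pairing would place the defect at synapsis itself. Some early pachytene nuclei may also have synapsed before depletion, so patchiness at the short time points could mean that newly formed complex needs the kinase for stability.

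For now, I'd write that depletion disrupts SYP-1 tracks in early pachytene, consistent with an assembly role, while late pachytene tracks persist under these conditions.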